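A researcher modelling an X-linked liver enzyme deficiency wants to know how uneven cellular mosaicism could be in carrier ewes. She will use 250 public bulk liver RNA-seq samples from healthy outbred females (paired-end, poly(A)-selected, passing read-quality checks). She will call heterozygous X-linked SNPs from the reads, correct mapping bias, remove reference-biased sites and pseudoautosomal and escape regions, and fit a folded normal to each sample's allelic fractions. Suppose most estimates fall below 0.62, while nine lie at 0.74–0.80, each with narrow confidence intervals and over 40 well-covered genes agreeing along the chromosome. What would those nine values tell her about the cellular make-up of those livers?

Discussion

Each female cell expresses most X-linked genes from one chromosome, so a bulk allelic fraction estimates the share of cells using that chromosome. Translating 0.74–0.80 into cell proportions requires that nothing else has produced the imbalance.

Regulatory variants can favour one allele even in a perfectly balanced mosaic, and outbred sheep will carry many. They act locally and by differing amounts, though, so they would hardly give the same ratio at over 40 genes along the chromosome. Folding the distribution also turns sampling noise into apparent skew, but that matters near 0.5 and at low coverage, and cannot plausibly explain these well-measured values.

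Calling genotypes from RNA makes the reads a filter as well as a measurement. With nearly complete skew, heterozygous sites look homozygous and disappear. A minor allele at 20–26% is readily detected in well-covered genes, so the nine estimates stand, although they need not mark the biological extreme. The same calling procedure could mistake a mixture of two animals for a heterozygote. Would any of her checks reveal that? In an equal mixture of two balanced ewes, every site heterozygous in one and homozygous in the other reads about 0.75. Those sites could dominate the calls all along the X, giving many agreeing genes and a tight estimate in just the range she sees. The reads would be of normal quality, and reference-bias filtering would not help, because either allele can be the commoner one. With public material, she cannot assume that each library holds one genotype.

A sample-wide effect of this kind would also unbalance autosomes, which X-inactivation leaves alone. She should therefore repeat the same calling, filtering and fitting on two size-matched autosomes, taking the other samples as the baseline, and drop any of the nine that is clearly imbalanced on either. Those with balanced autosomes would support mosaics of about three or four to one. Until then, she should report only X-linked allelic imbalance, since a cellular reading risks exaggerating how uneven these livers are.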